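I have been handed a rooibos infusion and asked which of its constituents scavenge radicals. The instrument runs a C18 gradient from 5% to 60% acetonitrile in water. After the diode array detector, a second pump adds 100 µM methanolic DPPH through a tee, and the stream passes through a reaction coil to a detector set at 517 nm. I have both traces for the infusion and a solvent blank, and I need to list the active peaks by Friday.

My first question is whether 100 µM is enough alongside such a watery gradient. It probably would not be if I were mixing DPPH with the tea and injecting the mixture. Radical that travels through a reversed-phase column in water-rich eluent is partly converted to DPPH-H, and its peak can vanish altogether. That arrangement calls for injecting DPPH alone at rising concentrations and working where the ratio of radical to reduced form levels off.

Here, though, the tee sits after the column. Only the tea is separated, and the radical never touches the packing, so I have no reason to move to millimolar reagent. I will use the traces as they are.

I will divide the volume between the tee and the second detector by the combined flow rate to estimate the delay, then align the traces. Next I will match each dip at 517 nm to its UV peak, discarding dips that also appear in the blank. Those matches make my list, with a note that slow scavengers may barely register.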